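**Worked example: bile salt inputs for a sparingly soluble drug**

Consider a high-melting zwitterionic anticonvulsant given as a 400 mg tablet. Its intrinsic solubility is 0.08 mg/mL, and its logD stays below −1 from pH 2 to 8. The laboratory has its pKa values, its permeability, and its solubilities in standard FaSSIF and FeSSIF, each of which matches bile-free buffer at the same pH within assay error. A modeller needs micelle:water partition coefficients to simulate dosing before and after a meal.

The choice of medium matters when micelles carry much of the dissolved drug. For a lipophilic zwitterion, adding oleic acid may lower fasted solubility about twofold and change fed solubility in a direction that depends on pH. Coefficients from standard media can then overstate fasted exposure and minimize the apparent benefit of food. This behaviour is documented only narrowly, and is tested by measuring media with and without oleic acid and cholesterol and fitting each pair independently.

The anticonvulsant is hydrophilic, however, and even the fed medium dissolves no more than buffer does. Its low solubility points to a stable crystal lattice. There is no appreciable micellar contribution for the standard media to have overstated, so the ordinary procedure applies.

1. Check the final pH of each sample, because ionization governs this drug's solubility.

2. Calculate the solubility of the net-charged forms as Si = S0[10^(pKa1 − pH) + 10^(pH − pKa2)], where S0 is intrinsic solubility and pKa1 is the lower pKa. Confirm that S0 + Si reproduces the buffer results.

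3. Fit the standard pair to S = S0(1 + Kn·B/W) + Si(1 + Ki·B/W). The bile salt concentration B is 0.003 M fasted and 0.015 M fed, and W is 55.6 M.

4. Expect the neutral and ionized coefficients, Kn and Ki, to be indistinguishable from zero. Enter negligible values and confirm that the residuals lie within assay error.

5. Simulate both meal states with the measured permeability and pH-solubility profile. Any predicted difference will arise from factors such as pH, fluid volume and gastric emptying.

6. Compare the simulations with clinical exposure once it is available.

The existing measurements are sufficient to set the bile salt inputs.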